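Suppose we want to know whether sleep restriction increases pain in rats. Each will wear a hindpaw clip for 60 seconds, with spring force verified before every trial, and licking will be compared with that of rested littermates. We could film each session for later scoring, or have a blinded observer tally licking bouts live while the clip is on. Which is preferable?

A weakening spring is the usual concern, but force is checked every time. More important is that one action represents the whole response, within a fixed period. If stronger stimulation recruits a rival action, the first can decline as the response grows.

In mice, heightened pain can bring more paw shaking and fewer licking bouts, probably because shaking leaves less opportunity to lick. In rats this is only a suspicion, but a live tally could make sleep loss look analgesic and leave no record to check.

Choose film. Record a baseline, the clip minute and about five minutes after removal, confirming in pilot rats that controls settle within that time. Score seconds and bouts of both behaviors, and plot shaking against licking for each rat to look for a trade-off. Make shaking time, licking during the pinch and licking afterward the main outcomes. More shaking with prolonged licking afterward would indicate a heightened response, even if licking during the pinch falls.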